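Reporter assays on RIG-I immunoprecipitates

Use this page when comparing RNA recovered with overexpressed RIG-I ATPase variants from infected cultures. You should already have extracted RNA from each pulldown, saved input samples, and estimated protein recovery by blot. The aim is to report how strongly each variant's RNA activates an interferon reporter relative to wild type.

1. Plan for background-level activity from hydrolysis-deficient variants such as E373Q. They apparently remain stuck on abundant host RNA and miss viral ligands, so correcting for extra yield greatly underestimates the loss. The ATP-binding mutant K270I should retain activity.
2. Run irrelevant-protein and RNA-binding-mutant pulldowns from infected cells, because a nearly inactive sample needs a reliable baseline.
3. Compare 28S:18S ratios against inputs. Excess 28S points to trapping on ribosomes.
4. Transfect 250 ng per well in 24-well format, with wild-type standards diluted to baseline. These convert background-subtracted signal into relative activity per mass, A.
5. Multiply A by the variant-to-wild-type ratio of RNA per protein. This separates diluted ligand, which gives about one, from lost ligand, which gives far less. Record baseline readings as upper bounds.
6. Measure viral RNA in inputs and pulldowns, and test mixed preparations. Competition remains an inference, and reduced infection or reporter inhibition could imitate it.
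7. Revalidate for other sensors or endogenous expression, since the balance between protein and competing RNA may differ.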